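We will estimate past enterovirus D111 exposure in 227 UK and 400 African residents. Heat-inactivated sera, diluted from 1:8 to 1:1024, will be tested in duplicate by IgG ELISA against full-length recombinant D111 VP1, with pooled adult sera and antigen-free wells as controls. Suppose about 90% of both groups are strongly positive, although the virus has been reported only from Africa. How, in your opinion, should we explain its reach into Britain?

An ELISA on full-length recombinant VP1 detects any IgG that binds the protein, including antibodies to regions conserved across enteroviruses, notably near the N terminus. Nearly everyone has had repeated enterovirus infections, and most have received polio vaccine. These antibodies need not neutralize D111 to give a strong signal.

About 90% positivity in both populations is therefore what you could expect even if D111 had never reached Britain. Antigen-free wells only measure nonspecific sticking, and pooled adult sera contain the same cross-reactive antibodies. Titration and duplicates cannot establish specificity either.

There is no spread into Britain to explain on this evidence, and the African figure is equally uninterpretable as D111 exposure. Report the result as enterovirus VP1 reactivity. To estimate exposure, use neutralization assays, which are far more type-specific, comparing D111 titres with those against relatives such as D68 and D94. Preabsorbing sera with other enterovirus VP1 proteins would show how much ELISA signal is shared. D111-specific neutralization, ideally supported by viral RNA in UK samples, would make local circulation credible.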